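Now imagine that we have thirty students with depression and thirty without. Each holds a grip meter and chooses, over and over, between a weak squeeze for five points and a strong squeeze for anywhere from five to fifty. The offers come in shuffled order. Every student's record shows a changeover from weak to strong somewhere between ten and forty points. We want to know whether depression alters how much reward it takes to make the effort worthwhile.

Ordinarily we pool everyone in a mixed logistic model, which can mislead if more patients than controls squeeze hard on every trial. Those people exaggerate low-reward willingness and disguise high-reward deficits, so we would count them by group and analyse with and without them. The evidence varies between labs, so always look at your own records.

What do ours say? Every student changes over, so that subgroup is absent. We keep all sixty, fit group, reward and their interaction with individual intercepts and slopes, and read the contrasts as usual.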